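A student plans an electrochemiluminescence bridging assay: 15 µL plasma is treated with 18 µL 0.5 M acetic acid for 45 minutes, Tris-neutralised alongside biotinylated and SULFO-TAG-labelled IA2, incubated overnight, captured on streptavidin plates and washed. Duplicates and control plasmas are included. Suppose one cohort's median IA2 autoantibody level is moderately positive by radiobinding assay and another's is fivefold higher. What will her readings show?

The antibodies here are exposed to acid and must then bind chemically labelled IA2, so it is reasonable to ask whether they will rank as they do by radiobinding. To erase a fivefold difference, either step would have to cause a large loss of binding mainly in the higher cohort.

That is unlikely. The mixture contains about 0.27 M acetic acid, giving a pH of roughly 3 to 4 in plasma. IgG generally tolerates this for 45 minutes, and it has all night to bind after neutralisation. Labels may mask an epitope important to an occasional sample, but responses are polyclonal and a few discordant samples barely move a median. Both cohorts also receive the same treatment and reagents.

Her readings should therefore agree with the radiobinding order. The moderately positive cohort will read above the negative controls, and the higher cohort will have a clearly greater median signal. The ratio need not be exactly five, because each assay has its own response scale.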